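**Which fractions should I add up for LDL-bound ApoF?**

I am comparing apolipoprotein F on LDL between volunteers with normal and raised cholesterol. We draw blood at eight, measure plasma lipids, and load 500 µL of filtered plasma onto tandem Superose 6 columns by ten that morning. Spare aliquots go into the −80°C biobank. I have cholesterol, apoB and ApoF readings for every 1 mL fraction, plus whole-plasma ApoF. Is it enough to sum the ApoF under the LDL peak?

**Best answer:** Yes, the LDL peak is all you need to sum here.

That approach becomes misleading when plasma has spent many months or years at −80°C. ApoF then dissociates from LDL and elutes around 96 kDa, and that extra peak has to be added back. Your plasma reaches the column two hours after the draw, so this storage effect has had no opportunity to occur. The biobanked aliquots played no part in your measurements.

You can work through the usual calculation:

1. Identify LDL from the cholesterol profile, using apoB to confirm its position.
2. Inspect the ApoF profile. Expect one peak with LDL and a larger one at about 470 kDa, which is an HDL-associated complex. Put the boundary at the valley between them.
3. Multiply each LDL fraction's ApoF concentration by its 1 mL volume and add the products. This is the amount of LDL-bound ApoF in the run.
4. Divide that amount by 0.5 mL to obtain its concentration in plasma.
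5. To express it per particle, convert it to moles and divide by the moles of apoB in the same complete LDL peak. This distinguishes having more LDL from having more ApoF on each particle.
6. Check recovery by adding both ApoF peaks and comparing the total with whole-plasma ApoF concentration times 0.5 mL. Aim to lose less than about 10%.
7. Compare your groups, counting each volunteer as one replicate.

For orientation, people with normal lipids have roughly 1 µg/mL on LDL, a little over a tenth of their total ApoF. Treat that as a loose guide, since reference data are sparse. Look at the triglyceride values too, because hypertriglyceridemic plasma may have no detectable LDL-bound ApoF.

Report your values as direct measurements in fresh plasma, with no correction applied.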